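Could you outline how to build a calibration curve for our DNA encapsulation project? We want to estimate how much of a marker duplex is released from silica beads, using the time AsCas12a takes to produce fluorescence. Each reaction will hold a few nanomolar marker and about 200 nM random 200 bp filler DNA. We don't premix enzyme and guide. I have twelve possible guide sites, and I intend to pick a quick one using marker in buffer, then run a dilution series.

Choose the guide with the filler DNA already in the wells. Random DNA slows some AsCas12a guides severalfold more than others, so the quickest in buffer can be a slow one in your samples. Standards made in buffer would also run faster than samples containing the same amount of marker, making you underestimate release.

1. Inspect the seed, the first eight spacer bases, at each site. Shortlist about five guides with purine-rich, low-GC seeds. Purine-rich seeds are generally slowed less, and low GC seems to help. Pass over pyrimidine-rich seeds, especially uracil-rich ones, and strongly structured spacers.

2. Make 15 µl reactions in 1× NEBuffer 3.1 with 60 nM Cas12a, 150 nM guide, 6.7 nM marker duplex and 200 nM single-stranded DNA fluorophore-quencher reporter. Add the guide and marker last.

3. Run every guide in triplicate, both with and without 200 nM filler. Include no-target controls for both conditions.

4. Read fluorescence each minute for 16 hours at 37°C. Subtract the controls, then take the half-time as the first point at which a trace exceeds half its maximum.

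5. Divide the half-time in filler by the half-time in buffer to get the slowdown. Expect about 1.5-fold for the best seeds. Some purine-rich seeds are slowed threefold, which is why you cannot pick from sequence alone.

6. Rank the guides by their half-time in filler. A small slowdown is no advantage if that guide still finishes later than another.

7. Take the top guide and prepare your marker dilution series with the filler held at 200 nM, covering the range you expect from the beads. Assemble standards and samples in the same order.

Plot half-time against marker concentration for those filler-containing standards, and read your release values from that curve.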